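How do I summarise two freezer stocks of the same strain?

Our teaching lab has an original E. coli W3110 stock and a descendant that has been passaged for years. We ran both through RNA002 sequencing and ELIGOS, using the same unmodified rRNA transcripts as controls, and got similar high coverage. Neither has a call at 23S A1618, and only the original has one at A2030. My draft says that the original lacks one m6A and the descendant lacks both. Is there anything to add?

These calls arise when a modification disturbs the pore current enough to produce more basecalling errors than unmodified RNA does. Several neighbouring nucleotides shape that current, so the same methyl group can be visible in one place and invisible in another.

Your draft therefore needs changing. Wild-type E. coli normally gives no RNA002 ELIGOS call for m6A1618, just as it gives none for m4Cm1402 or the three m5C sites. Describe A1618 as undetermined in both stocks. A2030 is normally visible, and your original shows that you can detect it, so the descendant may have reduced RlmJ methylation.

Plot error rates for both stocks and the transcript across A2030 and five nucleotides on each side. If the descendant has fallen to the transcript's level, loss is likely. Partway suggests a reduction, while overlap with the original suggests a cutoff effect. Follow up by sequencing rlmJ with its promoter and running SELECT.

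This detection pattern has not been uniform across labs, so check that it repeats in a fresh culture of your original.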